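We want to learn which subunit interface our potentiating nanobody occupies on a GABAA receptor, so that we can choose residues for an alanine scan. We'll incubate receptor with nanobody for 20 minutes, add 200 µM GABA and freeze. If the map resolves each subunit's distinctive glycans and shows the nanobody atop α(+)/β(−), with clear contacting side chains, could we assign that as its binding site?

The usual worry is confusing such similar subunits, but the glycans would identify them. What catches my eye is that a binder favouring the ligand-bound form goes in before the ligand. Given a lidded site and too little time to equilibrate, that can apparently close the site while empty, even from a distance.

It may well happen here: the contacted β subunit could tilt and lower loop C before GABA arrives. That would mislead anyone counting bound agonists from the concentration added. Your conclusion, though, rests on the nanobody's own density, and the residues it visibly touches are contacts whether the pocket across the subunit is full or vacant.

So yes, you could assign the site. A closed but empty GABA pocket wouldn't change that answer, and you need no second order of addition. Prepare the sample as planned, list the contacts on both subunits, and choose your substitutions from them.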